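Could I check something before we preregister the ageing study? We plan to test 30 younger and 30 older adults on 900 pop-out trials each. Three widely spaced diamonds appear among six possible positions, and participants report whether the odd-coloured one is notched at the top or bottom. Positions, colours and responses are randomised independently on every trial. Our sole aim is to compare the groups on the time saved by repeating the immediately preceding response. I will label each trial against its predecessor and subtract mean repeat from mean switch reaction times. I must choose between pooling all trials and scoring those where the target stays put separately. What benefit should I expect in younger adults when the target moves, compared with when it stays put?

Independent randomisation suggests that the response repetition benefit should be the same wherever the target appears. It does remove any useful expectancy and balances colour repetition across response repeats and switches. Wide spacing also makes crowding unlikely. Neither, however, prevents position and response from interacting.

A response tends to become bound to the location of the object that prompted it. When the target stays put, that pairing is retrieved, helping a repeat and hindering a switch. When the target moves, repeating the response means pairing it with a new location, whereas switching agrees with the impression that something has changed. The benefit can therefore vanish or reverse.

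With six positions, the target stays on only one trial in six, giving about 900 ÷ 6 = 150 stay trials and 900 − 150 = 750 move trials. Purely for illustration, a 50 ms benefit on stay trials and a 10 ms cost on move trials would pool to (50 − 5 × 10) ÷ 6 = 0 ms. A pooled age difference could thus reflect either a changed benefit or a changed cost.

Separate scoring sacrifices precision, leaving about 150 ÷ 2 = 75 trials per response condition before exclusions. That is workable, and adding trials that may lack the effect would not improve sensitivity.

Younger adults should show a clear benefit, probably tens of milliseconds, when the target stays, and little or none, possibly a small cost, when it moves. Confidence is high in that ordering and lower in an actual reversal. Preregister the stay-trial benefit as the primary outcome, with move trials reported separately. Because general slowing can inflate millisecond differences in older adults, also check the comparison on log reaction times.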